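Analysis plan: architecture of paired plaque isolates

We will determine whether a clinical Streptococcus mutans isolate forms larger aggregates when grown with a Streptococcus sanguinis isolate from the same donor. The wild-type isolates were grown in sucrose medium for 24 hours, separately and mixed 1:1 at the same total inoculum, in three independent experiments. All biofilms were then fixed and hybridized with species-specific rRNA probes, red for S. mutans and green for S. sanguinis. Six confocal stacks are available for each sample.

The red and green channels will be analyzed directly as the two species. Color assignment needs its own experiment when cells carry fluorescent protein constructs during growth, because a construct may make one isolate aggregate and leave another unaffected. These biofilms were built by wild-type cells and received their colors after fixation. The labels cannot have influenced their development, so no additional strains are required.

1. We will use the single-species samples to confirm probe specificity, check signal through the full depth and set the segmentation rules.

2. For each species, we will measure aggregate size, coverage, height and volume per area. In mixtures, we will also measure overlap and inspect side views for layering.

3. We will average the six stacks within each sample and treat the independent experiment as the unit of replication.

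4. The primary result will be the difference in S. mutans aggregate size between mixed and single cultures, paired by experiment and reported with a confidence interval. A consistent increase will be interpreted as an effect of coculture.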